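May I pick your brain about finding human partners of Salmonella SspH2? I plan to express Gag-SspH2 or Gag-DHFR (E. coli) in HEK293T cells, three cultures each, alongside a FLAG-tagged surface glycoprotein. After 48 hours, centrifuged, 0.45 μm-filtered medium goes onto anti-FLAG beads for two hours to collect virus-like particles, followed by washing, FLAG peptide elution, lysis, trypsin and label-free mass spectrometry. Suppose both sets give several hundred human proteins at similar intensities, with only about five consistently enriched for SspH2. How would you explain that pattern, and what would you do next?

Gag assembles at the plasma membrane and buds off, trapping the bait and its partners inside the particle. Each particle also carries budding machinery, membrane proteins, RNA-binding proteins and some cytosol, whatever the bait. So several hundred shared proteins are the expected background, and about five enriched ones is a sensible yield for one effector.

Could one construct simply make more particles? That would lift the background broadly, whereas yours is similar and only a handful stand out. Your Gag peptides will give you the same comparison directly. I'd therefore read those five as good candidate SspH2 partners, either direct binders or members of a bound complex.

Next I'd rank them by enrichment, unique peptides and false discovery rate across the triplicates, then confirm them by reciprocal co-immunoprecipitation with SspH2 lacking Gag. Purified proteins would tell you which bind directly. Since SspH2 is an E3 ubiquitin ligase, I'd also compare their ubiquitination and abundance with wild-type and catalytically inactive SspH2, to see which partners are substrates.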